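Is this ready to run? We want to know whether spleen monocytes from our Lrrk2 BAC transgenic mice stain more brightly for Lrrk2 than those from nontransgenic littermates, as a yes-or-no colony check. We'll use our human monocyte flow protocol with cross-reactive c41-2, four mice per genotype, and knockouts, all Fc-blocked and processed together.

Sticky Fc receptors are the usual worry, but you block them in every group alike.

You are also moving an assay between targets, and weak ones can vanish beneath its threshold. A guidance protein dose that repels some neurons likewise leaves other responsive neurons looking indifferent. Your littermates may well match the knockouts, probably because mouse macrophages make only about a fifth as much LRRK2 as human ones in culture.

That would spoil a measurement of native Lrrk2, which is why such flow studies turn to transgenics. But you ask only whether transgenics are brighter. Their myeloid signal is resolvable, and exceeds the littermates' whether that sits at background or slightly above. Run it as written, and compare median fluorescence in live CD11b-positive monocytes.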